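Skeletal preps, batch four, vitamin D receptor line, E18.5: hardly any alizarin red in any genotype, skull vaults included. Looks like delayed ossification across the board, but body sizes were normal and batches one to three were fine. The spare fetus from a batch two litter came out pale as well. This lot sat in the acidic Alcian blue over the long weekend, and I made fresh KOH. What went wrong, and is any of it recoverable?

The long weekend in acidic Alcian blue almost certainly decalcified them. The usual stain contains about 20% acetic acid, and a few days in that will strip the thin mineral from fetal bone, leaving little for alizarin to bind. Pale wild types and a pale spare from a good litter point to processing, so don't score this as delayed ossification.

The less likely causes are the KOH and the alizarin itself. Overly strong KOH tends to macerate specimens, while a staining solution that is exhausted or not properly alkaline stains weakly. Check that the working solution is purple, then put a wild-type fetus or newborn that has never seen acid through your current KOH and alizarin. If it stains well, the acid was responsible. If it stays pale, remake both.

Meanwhile, take one affected specimen, rinse it thoroughly and restain overnight in fresh 0.005% alizarin red in 1% KOH, using 0.5% if it is already soft. If the bones turn red, do the rest. If they don't, the mineral has gone, and further staining will only risk the skeletons falling apart.

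You can still use them for cartilage patterning, element counts and overall lengths. The Alcian-negative shafts of the long bones also give a rough measure of the ossified region, best photographed under oblique or darkfield light and compared only between littermates. Leave this batch out of any mineralization analysis, since von Kossa and micro-CT depend on the same missing mineral. For that you will need unprocessed spares or new litters.

Next time, limit Alcian blue to overnight and include a wild-type control. If a weekend intervenes, hold the specimens in 95% ethanol, where they can safely wait. When mineralization is the main question, use alizarin alone or an acid-free double stain. Vitamin D receptor nulls from heterozygous mothers generally have near-normal skeletons before birth, so even slight acid loss could swamp a real difference.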